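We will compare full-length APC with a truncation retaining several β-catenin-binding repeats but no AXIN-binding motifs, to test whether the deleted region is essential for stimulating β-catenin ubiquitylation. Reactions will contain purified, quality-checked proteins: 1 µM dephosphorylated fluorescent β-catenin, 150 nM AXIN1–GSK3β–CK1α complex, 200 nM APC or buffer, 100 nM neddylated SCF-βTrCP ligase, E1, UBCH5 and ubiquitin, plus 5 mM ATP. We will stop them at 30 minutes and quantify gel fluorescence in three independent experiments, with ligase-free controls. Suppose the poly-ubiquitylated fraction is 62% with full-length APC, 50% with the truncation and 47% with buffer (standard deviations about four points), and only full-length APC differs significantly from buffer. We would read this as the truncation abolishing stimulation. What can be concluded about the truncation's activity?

With standard deviations of four points and three experiments, each difference has a standard error of about 3.3 points and a pooled 95% interval of roughly ±8. The truncation's effect over buffer is therefore 3 points, with an interval of −5 to 11, against 15 for full-length APC. It gives less product than full-length APC, but its effect could be zero or a substantial share of the full one.

More replicates would narrow that interval, so the next issue is whether the reaction can reveal the activity. Ligase-free controls establish that the signal is ligase-dependent, and dephosphorylated substrate ensures that the kinase steps are required. However, buffer alone gives 47%, so about three quarters of the full-length signal needs no APC.

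APC is expected to help largely by capturing scarce β-catenin, through repeats that bind tightly once phosphorylated. That matters at the low nanomolar free concentrations typical of unstimulated cells. At 1 µM, β-catenin can load substantially onto AXIN1 directly, bypassing much of that need. The truncation retains binding repeats and could still deliver substrate, since β-catenin can itself bridge APC and AXIN1. These conditions could thus conceal precisely the activity it retains.

The single endpoint adds further compression. With half or more of the substrate consumed, yield need not track rate. If all the substrate is reactive and conversion is first order, 62% versus 47% represents only about 1.5-fold stimulation. If the reactive fraction is near 65%, the full-length reaction has nearly finished and its rate could be far higher. One time point cannot distinguish these cases.

The truncation therefore yields less product than full-length APC under these conditions, but neither abolished stimulation nor an essential role for the deleted region is established. The three conditions should be compared again at low nanomolar β-catenin, with the AXIN1 complex reduced accordingly, using early time points to measure initial rates.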